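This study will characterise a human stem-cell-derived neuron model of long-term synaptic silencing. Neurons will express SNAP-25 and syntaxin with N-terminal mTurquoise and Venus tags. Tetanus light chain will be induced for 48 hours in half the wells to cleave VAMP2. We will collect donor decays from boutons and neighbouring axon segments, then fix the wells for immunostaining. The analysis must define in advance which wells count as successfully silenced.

Wells will be accepted when staining shows VAMP2 loss and shaft binding falls to near background. We will not require bouton FRET to disappear, because that rule would reject properly silenced wells. Blocking fusion clears cis complexes, but SNAP-25 and syntaxin remain associated in boutons, probably as binary complexes promoted by the active zone.

1. We will fit two exponentials. Unless the fit models incomplete decay, each amplitude will be multiplied by 1 − exp(−T/τ), where T is the pulse interval and τ its lifetime. The fast component's share is the bound fraction, A1.
2. Comparisons will use matched, near-endogenous acceptor levels, calibrated by immunostaining.
3. In uninduced wells, we will calculate A1(bouton) − A1(adjacent shaft), using shafts free of docked vesicles.
4. The mean difference will be our rough prediction for silenced boutons. We anticipate hotspots a little over 10% bound.

This expectation comes from cultured cortical neurons and may not transfer exactly, so we will report predicted and observed values together. Residual binding will serve neither as a zero nor as a measure of release readiness.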